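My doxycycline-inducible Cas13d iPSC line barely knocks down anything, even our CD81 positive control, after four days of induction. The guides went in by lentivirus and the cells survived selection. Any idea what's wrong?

My best bet is silencing of the inducible Cas13d, which is common in iPSCs. Surviving selection doesn't show that it's expressed. Check in this order:

1. Stain for Cas13d or its tag after 48 hours in fresh doxycycline at 1 to 2 µg/mL. If it's absent or patchy, check rtTA, then pick uniformly inducing clones.
2. If expression is good, suspect the guides. Sequence the cassette, confirming the matching direct repeat sits 5′ of a spacer antisense to the mRNA, and try a published CD81 guide.
3. If you've only measured protein, run qPCR across the target site, since protein loss lags.

Transfecting constitutive Cas13d with a fluorescent marker is a quick tiebreaker, because knockdown in positive cells clears the guides. If silencing recurs, use CAG-driven Cas13d at AAVS1 or CLYBL.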